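Gallium fluoride, whose light absorption is used to measure fluorine, forms efficiently in a furnace at 1200–1300°C. Further heating lowers the signal and worsens interference, probably in part because calcium atomises and captures fluorine.

Bacteria can deliver a gene-editing plasmid by mating, so adding donors looks like a way to get more edits. But standard vectors lack the gene that limits repeat mating, and recipients engaged again and again can die, leaving fewer edited cells.

In both, effort beyond what is needed feeds a competing process.

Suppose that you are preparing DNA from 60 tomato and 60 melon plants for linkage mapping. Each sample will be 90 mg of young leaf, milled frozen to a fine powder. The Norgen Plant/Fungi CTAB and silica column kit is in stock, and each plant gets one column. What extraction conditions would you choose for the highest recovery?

Look for a step where more force could bring out something unwanted along with the product. Here that step is lysis.

| Case | Drive | Aim | Cost |
|---|---|---|---|
| Furnace | Heat | Form the molecule | Interference |
| Mating | Donors | Deliver plasmid | Dead recipients |
| Leaf | Heat | Free DNA | Possibly polysaccharides that impair binding |

The mechanisms differ, but the pattern warns that hotter lysis could leave less in the eluate. No protective gene is available here, so the remedy resembles the furnace's.

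For these crops and this kit, omitting the standard 65°C heating gives about 1.5 times the DNA, generally with better A260/A230. This doesn't extend to Arabidopsis, and grasses and SDS kits should still start heated. Vortex your powder with 500 µL Lysis Buffer L and 1 µL RNase A, incubate for ten minutes at about 25°C, and continue normally.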